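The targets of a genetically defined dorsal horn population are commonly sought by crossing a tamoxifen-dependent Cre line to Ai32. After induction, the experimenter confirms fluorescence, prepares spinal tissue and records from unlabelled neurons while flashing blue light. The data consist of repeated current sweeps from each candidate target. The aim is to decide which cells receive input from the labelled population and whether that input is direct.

Leave at least three weeks between tamoxifen and recording, and verify that labelled cells spike before scoring any target. Recording as soon as fluorescence appears can make real connections look absent. At one week, light typically gives only a small depolarization, probably because little opsin has accumulated.

First, schedule backwards from the recording age. Tissue needed at five weeks calls for induction at about postnatal day 14.

Second, establish the time course in your line. Apply a 500 ms light step to labelled neurons clamped at −70 mV, and graph peak current against days after induction. Choose a delay and hold it constant across groups. For orientation, I (pA) = 9 × days − 53 between days 7 and 24. This relation describes one driver, induced in juveniles and illuminated in unsliced cord at about 1.3 mW/mm², and must not be extrapolated. Constitutive drivers need no such delay, and viruses require separate calibration.

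Third, convert current to voltage: ΔV ≈ I × R × (1 − exp(−t/τ)), where R is input resistance, t is pulse duration and τ is the membrane time constant. Even at 1 GΩ, with τ = 30 ms, 10 pA for 5 ms yields about 1.5 mV. The pulse ends long before the membrane has charged.

Fourth, determine each population's spike probability and jitter from rest at 0.1, 2 and 10 Hz under your mapping light. This applies to constitutive lines too. Nts-Cre neurons in unsliced cord are dependable at 0.1 Hz but frequently fail at 2 Hz, while calretinin and parvalbumin neurons in slices, under different illumination, sustain 10 Hz. The explanation has not been established.

Finally, map at a rate the cells sustain, initially ten 5 ms flashes at 0.1 Hz. Identify direct inputs by short, invariant latency, seeking confirmation with tetrodotoxin plus 4-aminopyridine. High-frequency criteria borrowed from electrical stimulation can discard true monosynaptic inputs.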